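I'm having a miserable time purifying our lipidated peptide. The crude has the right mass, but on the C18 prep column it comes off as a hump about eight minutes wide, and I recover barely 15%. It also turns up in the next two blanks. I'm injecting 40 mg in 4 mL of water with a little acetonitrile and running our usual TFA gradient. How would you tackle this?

I'd switch to a C4 column, run it warm and load from a stronger solvent. The hump, low recovery and carryover suggest that the peptide is both sticking to the C18 and aggregating at 10 mg/mL in mostly water.

For the next attempt:

- Dissolve the crude fully in a little DMSO, then dilute to 2 to 5 mg/mL with about 30% acetonitrile, provided it stays clear. Use a little HFIP instead if you have free cysteine or methionine. Centrifuge before injecting, since filters can bind lipopeptides.
- Use a 300 Å C4 column, or C8 if that's what you have, at 50 to 60 °C if its rating allows. Preheat the incoming solvent too, or the peak may distort.
- Keep 0.1% TFA and scout from 30 to 95% B analytically. For prep, start about 10 to 15 points below the elution composition and climb at 0.5 to 1% per minute.
- Load 5 to 10 mg first and keep every fraction, including the injection front.

If you only have C18, or the peak still tails, make B from equal parts acetonitrile and isopropanol, lowering the flow to manage the pressure. Wash your current column with a high percentage of this and collect the eluate, as some missing product may still be there.

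To separate the causes quickly, inject a small, well dissolved sample under your old conditions. A sharp peak implicates aggregation or overload, while a persistent hump points to the column conditions. Check masses across the hump for overlapping impurities, and check the crude purity, because the right mass doesn't mean that most of those 40 mg are product.

If the peptide is acidic, 10 mM ammonium bicarbonate on a compatible column may work much better than TFA. Failing that, try stepwise elution from a C4 cartridge, or purify before lipidation if the chemistry allows selective attachment afterward.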